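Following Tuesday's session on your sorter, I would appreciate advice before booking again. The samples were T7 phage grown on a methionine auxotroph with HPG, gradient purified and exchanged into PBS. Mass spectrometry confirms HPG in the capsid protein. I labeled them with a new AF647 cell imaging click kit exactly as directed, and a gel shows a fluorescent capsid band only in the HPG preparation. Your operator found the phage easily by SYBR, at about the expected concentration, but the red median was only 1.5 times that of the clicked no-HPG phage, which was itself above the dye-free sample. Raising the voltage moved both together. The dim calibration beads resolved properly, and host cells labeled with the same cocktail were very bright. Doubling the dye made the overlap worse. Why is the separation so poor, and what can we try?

Most likely, the kit's short reaction with concentrated dye leaves a small but real signal masked by background. Your control is above the dye-free sample without a fluorescent capsid band, and extra dye hurts, which points to free or adsorbed dye. Labeling may also be incomplete, since a gel band does not show how many sites reacted. Imaging kits assume washable cells, which also carry far more HPG than a phage. The beads suggest the sorter is fine.

Try much less dye for much longer: 0.1 µM AF647 picolyl azide, 0.5 mM copper sulfate, 2.5 mM THPTA, and 25 mM each of aminoguanidine and fresh ascorbate. Bubble the solutions with argon and react for six hours at room temperature, dark and capped with little headspace. Dilute dye should stick less, while excluding oxygen keeps the copper active as labeling builds. The best time for T7 may differ, so click both preparations for 30 minutes too and compare at fixed settings.

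If background persists, run the clicked control at several dilutions, triggering on SYBR. A falling red median indicates free dye or coincident events, while a steady one indicates dye stuck to the phage. For free dye, use a desalting column followed by three 100 kDa washes. For stuck dye, wash with 0.05% Tween 20 or repeat the gradient.

Book a short analysis slot first, and bring both preparations plus a 1:1 mixture, which should give two peaks. If it does not despite a clean control, T7 may expose too few sites, and a larger phage such as T4 is an easier standard.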